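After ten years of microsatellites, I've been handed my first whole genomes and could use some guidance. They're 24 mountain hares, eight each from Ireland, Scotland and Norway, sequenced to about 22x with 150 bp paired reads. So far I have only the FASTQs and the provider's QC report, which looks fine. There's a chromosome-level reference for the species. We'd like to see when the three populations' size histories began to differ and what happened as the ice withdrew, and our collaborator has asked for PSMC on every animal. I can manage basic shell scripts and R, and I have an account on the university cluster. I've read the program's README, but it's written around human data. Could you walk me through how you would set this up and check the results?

I'd run PSMC on all 24 and add SMC++, because PSMC loses resolution in roughly the last 10,000 to 20,000 years, just as the ice withdrew. Take one hare through first, then use job arrays.

- Trim with fastp, map with BWA-MEM, mark duplicates and measure depth. Keep autosomes, mask repeats, and check for relatives and mislabelled animals with kinship estimates and a PCA.
- Pipe `bcftools mpileup -q 30 -Q 20 -f ref.fa hare.bam` through `bcftools call -c` and `vcfutils.pl vcf2fq -d 8 -D 44`, keeping invariant sites. Those limits are about a third of and twice your mean depth. Convert with `fq2psmcfa -q20`.
- Run every hare with `psmc -N25 -t15 -r5 -p "4+25*2+4+6"`, then with `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`. These split the first time window, which can remove a false recent peak in one animal but create one in another. For each hare, keep and report the pattern that minimises extreme spikes one step wide, or the unsplit one if all are clean.
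- Check that each interval has at least ten inferred recombinations, merging intervals or adjusting `-t` if needed. Then use `splitfa` and `psmc -b` for 100 bootstraps per hare with its chosen pattern.
- Plot with `psmc_plot.pl`, replacing the human defaults with a published hare mutation rate and a generation time of about two years. Show a range for both, since they shift every date. Adding `-R` keeps the numbers for R.

Hares from one population should nearly overlap. For an outlier, check depth, missing data and long runs of homozygosity. Also check for brown hare ancestry, since introgression can inflate estimated size. Trust features that survive across animals, bootstraps and window patterns, and confirm recent differences between populations under a shared pattern.

Where the curves separate is only a rough guide to when the populations split, because gene flow and structure shape them too. MSMC2 cross-coalescence addresses that more directly if you can phase reliably. SMC++ takes unphased, jointly called genotypes, and eight animals per population should bring you further into the postglacial period, though its split model assumes no later migration. Give it a mask of uncallable regions, or it will read them as homozygous.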